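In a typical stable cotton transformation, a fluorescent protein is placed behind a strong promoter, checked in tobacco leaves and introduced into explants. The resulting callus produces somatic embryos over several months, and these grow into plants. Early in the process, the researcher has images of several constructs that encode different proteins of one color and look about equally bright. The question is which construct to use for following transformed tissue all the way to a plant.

Most people would pick whichever is convenient, since all passed the early check. But consider what an image records. At fixed settings, approximately,

I = B + P × T × L × V,

where B is background, P is promoter activity, T is tissue transparency, L is the insertion effect and V is the variant's fluorescence per unit of expression. Each can change with stage, so matching in callus does not guarantee matching in embryos.

Subtracting empty-vector tissue removes B. Dividing by a proven reference of the same color, vector, promoter and stage roughly cancels P and T. Averaging several independent lines reduces, without eliminating, the influence of L. This leaves

R = (candidate I − B) / (reference I − B) ≈ candidate V / reference V.

Measure R in callus, embryos and organs. A consistent fall implicates the variant, while joint fading suggests promoter or tissue.

Expect G3GFP to pale while sfGFP and Clover stay strong under doubled 35S in four-month embryos, making either a suitable choice and reference. That expectation is qualitative and comes from one cultivar, so check R in yours.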